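Dear student,

Read hastily, more IB4-stained cells in a treated brain culture means that microglia have multiplied. But this lectin stains round, activated cells brightly and can miss branched ones. The same cells may simply have changed shape and become visible.

Likewise, losing antithrombin binding after an enzyme knockout suggests that heparan sulfate has lost its 3-O-sulfate groups. Most can remain, in motifs that antithrombin ignores. Each probe sees a subset that gets mistaken for the total. Now to your plan.

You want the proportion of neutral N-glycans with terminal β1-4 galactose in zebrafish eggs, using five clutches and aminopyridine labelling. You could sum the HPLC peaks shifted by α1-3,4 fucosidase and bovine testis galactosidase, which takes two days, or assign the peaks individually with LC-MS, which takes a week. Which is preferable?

The quick route defines a total by what one reagent responds to, and unresponsive forms drop out of such totals. Your galactosidase is the lectin, and resistant glycans are the branched cells, so they would drag your proportion down.

Take the week. These eggs can cap an antenna's galactose with a second, β1-4-linked galactose, defeating both the bovine enzyme and the fucosidase even when ordinary controls work. Look for hexoses exceeding three core mannoses plus one galactose per antenna, locate them by MS/MS, and confirm linkage with authentic standards. Report unsettled peaks as a separate, unresolved share, and never add them to the negatives.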